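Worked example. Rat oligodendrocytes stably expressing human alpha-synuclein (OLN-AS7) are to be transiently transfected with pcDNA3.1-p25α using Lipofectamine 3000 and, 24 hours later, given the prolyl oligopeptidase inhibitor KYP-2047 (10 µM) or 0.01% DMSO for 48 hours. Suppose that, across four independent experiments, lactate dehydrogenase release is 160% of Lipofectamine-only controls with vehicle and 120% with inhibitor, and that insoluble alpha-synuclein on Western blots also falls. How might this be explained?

In these cells, p25α promotes alpha-synuclein aggregation, disturbs microtubules and impairs autophagic clearance. The inhibitor cuts excess lactate dehydrogenase release from 60 to 20 percentage points, removing about two thirds of the added injury.

One possibility is that treated cells simply make less p25α. Explaining the result this way would probably require a substantial fall, roughly half or more if injury scales with expression. However, both arms are transfected alike, and treatment begins 24 hours later, when plasmid uptake is complete and p25α has already accumulated. Prolyl oligopeptidase inhibition also offers no obvious route to silencing the plasmid's CMV promoter. A weaker insult is therefore unlikely, and p25α can be probed in the existing lysates. Nor is solvent a credible explanation, since 0.01% DMSO is very low and is present in the vehicle arm.

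The likeliest explanation is that KYP-2047 protects the cells by reducing their burden of aggregated alpha-synuclein. Prolyl oligopeptidase binds alpha-synuclein and encourages its self-association, and it also restrains protein phosphatase 2A and autophagy. The inhibitor can therefore both slow aggregate formation and improve clearance, giving less insoluble protein and less membrane damage. Partial rescue is reasonable because the insult had a day's head start. These measurements do not separate reduced formation from faster removal, which would require testing autophagic flux and aggregate turnover.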